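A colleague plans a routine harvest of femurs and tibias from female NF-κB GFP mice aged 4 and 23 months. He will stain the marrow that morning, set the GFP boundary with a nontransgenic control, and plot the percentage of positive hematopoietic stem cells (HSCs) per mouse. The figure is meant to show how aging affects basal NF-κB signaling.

A positive percentage reflects only cells that clear a threshold within a gate, and it can diverge from average activity. In one NF-κB GFP line, aging lowers this percentage in HSCs while raising independently measured endogenous readouts. His figure could therefore mislead. He should measure Il6 mRNA, surface IL-6R and surface TLR4 in fresh HSCs, add phospho-p65 in stem and progenitor (LSK) cells, and weigh them together. Induction and replating experiments would help characterize the reporter, but would leave the reason for a decrease unresolved. I recommend proceeding with the endogenous measurements as the main figure.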